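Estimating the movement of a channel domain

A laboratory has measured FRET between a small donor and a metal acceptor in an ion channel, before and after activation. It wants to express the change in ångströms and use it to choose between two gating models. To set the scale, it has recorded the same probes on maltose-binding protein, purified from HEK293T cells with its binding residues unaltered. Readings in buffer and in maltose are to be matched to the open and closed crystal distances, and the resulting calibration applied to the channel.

This calibration requires a standard that really opens. Mammalian-expressed MBP can remain closed despite washing and ion exchange, apparently retaining a host ligand even though maltose binds only with micromolar affinity. Assigning two distances to one conformation would invalidate the channel estimate and the choice of model. Remake the standard with the pocket-weakening W340A mutation, and close it with 10 mM maltose, about 97% saturation for its 280 µM Kd. Because the evidence for carryover is limited, check directly: calibrate only after titration shows a saturable change of roughly the crystallographic size.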